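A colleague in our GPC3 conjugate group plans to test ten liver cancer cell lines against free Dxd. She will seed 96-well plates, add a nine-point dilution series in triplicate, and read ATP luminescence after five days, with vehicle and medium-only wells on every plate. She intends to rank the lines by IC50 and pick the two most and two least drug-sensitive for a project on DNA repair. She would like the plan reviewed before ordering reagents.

The wells will contain free drug, and the things being ranked are cell lines. That settles the one concern a viability ranking might raise in a conjugate group.

The concern arises when killing in culture decides which antibodies reach animals. An anti-GPC3 pyrrolobenzodiazepine conjugate of moderate affinity can look like isotype on a plate and still give the best tumor control at low doses, so that kind of selection calls for a long, reduced-dose xenograft comparison. Here there is no antibody to reject and no claim about tumors. She wants to know how sensitive cultured cells are to a payload, which is what a viability assay measures.

She can follow the ordinary procedure.

1. Choose a seeding density for each line that keeps vehicle wells growing, and within the assay's linear range, through day five.
2. Prepare the nine dilutions over a range wide enough to show both plateaus, with the same solvent concentration in every well.
3. Treat in triplicate, and fill the outer wells with buffer to limit evaporation effects.
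4. Read a spare plate on the day of dosing. This shows how much each line grows, which matters because slow division can lessen the response to a topoisomerase inhibitor.
5. Calculate percent viability as 100 × (treated − blank)/(vehicle − blank), using the medium-only wells as the blank.
6. Fit a four-parameter logistic curve and report both IC50 and maximum effect. If a line never falls to half, report its IC50 as above the highest concentration.
7. Repeat on separate days to confirm that the extremes of the ranking hold.

An isotype conjugate, an internalization assay or a mouse experiment would add nothing to this question. The plan is approved, and she should order the reagents and choose her four lines from the viability curves.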